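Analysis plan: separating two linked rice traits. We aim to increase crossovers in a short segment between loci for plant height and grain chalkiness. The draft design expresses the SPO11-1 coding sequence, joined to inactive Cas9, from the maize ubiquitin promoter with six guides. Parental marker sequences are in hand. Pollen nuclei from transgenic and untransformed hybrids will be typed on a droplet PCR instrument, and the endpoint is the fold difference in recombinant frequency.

Two changes matter most: the fusion will retain the SPO11-1 introns, and every run will include mixed parental pollen.

**Construct.** We will clone the genomic sequence. An in-frame cDNA fusion can fail to restore fertility under this promoter, for reasons still unsettled, and should not be expected to stimulate crossovers. We will transform callus from a spo11-1 heterozygote's seeds, identify homozygous null regenerants and compare their seed set with dCas9-only controls. Wild-type plants would be fertile regardless. Anther immunoblots must show intact fusion, since released SPO11-1 might also rescue.

**Line selection.** Hybrid events will be screened for full-length protein, accumulation of each guide and target occupancy by ChIP-qPCR. Very few may pass everything, so we will generate many. Occupancy alone does not establish activity.

**Background.** The transgenic hybrid, wild-type hybrid and parental mixture will be processed together. Droplets, like fixed chambers, can hold material from multiple nuclei or be miscalled. Every recombinant in the mixture is an artifact, and these can be as common as real crossovers. We will reject poorly resolving probes, start at roughly 0.04–0.08 nuclei per droplet and provisionally assume that a fifth will be genotyped.

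**Estimation.** Let T, C and B be recombinants per genotyped nucleus in the test, control and mixture. The estimate is (T − B)/(C − B). We will also report T/C, which is biased toward one. Confidence limits will come from resampling all three counts. If C cannot be distinguished from B, the ratio will be declared unresolved.

**Confirmation.** We will repeat the assay in progeny still heterozygous across the segment, including siblings with the fusion but no guides, and verify the baseline in F2 plants at two meioses each. These checks are necessary because support for stimulation is thin and inconsistent across laboratories. A negative result could reflect either expression or the locus.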